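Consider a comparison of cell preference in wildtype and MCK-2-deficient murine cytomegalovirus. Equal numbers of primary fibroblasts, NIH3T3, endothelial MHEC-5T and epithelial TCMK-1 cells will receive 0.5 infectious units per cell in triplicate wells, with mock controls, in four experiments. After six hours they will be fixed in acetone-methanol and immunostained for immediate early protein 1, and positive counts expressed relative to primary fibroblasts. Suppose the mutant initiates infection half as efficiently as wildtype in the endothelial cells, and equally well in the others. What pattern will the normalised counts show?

Let's begin with how many cells can score. If 0.5 infectious units per cell holds for the primary fibroblasts, Poisson statistics give about 39% positive. A cell hit twice counts once, so we should check whether saturation hides the defect. If endothelial cells are equally susceptible to wildtype, halving the effective dose to 0.25 gives 22% positive, a mutant-to-wildtype ratio of 0.56. If they are less susceptible, the ratio approaches 0.5. They would need to be about four times more susceptible than fibroblasts to push it above 0.7, which seems unlikely.

Next we compare the clocks. Immediate early protein 1 appears within roughly two to four hours, while progeny take around a day. Six hours therefore captures first-round infection, with no contribution from spread and little from cell division. Any difference in staining speed between cell types should apply to both viruses.

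We might also worry about unequal inocula, but each virus is normalised to its own fibroblast count, where the mutation has no effect. A modest titre error largely cancels, leaving only a small change in saturation.

So we expect primary fibroblasts at 100% for both viruses by definition, and matching wildtype and mutant values in NIH3T3 and TCMK-1, though these need not be 100%. In MHEC-5T, the mutant should reach roughly 50 to 60% of the wildtype value. For example, a wildtype value of 40% would pair with a mutant value of about 21%. Mock wells should be essentially negative.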